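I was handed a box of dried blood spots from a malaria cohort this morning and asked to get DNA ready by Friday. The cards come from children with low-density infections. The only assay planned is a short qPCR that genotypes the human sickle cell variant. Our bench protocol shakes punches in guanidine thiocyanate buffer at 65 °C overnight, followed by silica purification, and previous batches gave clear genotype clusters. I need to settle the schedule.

Most people would put the punches on the shaker this evening and purify them tomorrow, and I think that is right here.

The malaria label made me pause. A night in hot guanidine thiocyanate can leave scarce Plasmodium DNA undetectable even as the human signal gets stronger. If I were looking for parasites, I would stop lysis after one or two hours and judge the extraction by a weak parasite-positive spot, since a host gene could conceal the loss.

But my target is the child's own DNA. Short human targets tolerate the long incubation, and their recovery may even improve a little. A human control therefore reports on the very material I need, and our earlier clusters show that the protocol suits this assay.

I will lyse overnight as usual, then bind, wash and elute in the morning. A blank card will go through the extraction, and known genotypes will go on the plate. I will call the samples from their clusters and repeat any that are weak or ambiguous.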